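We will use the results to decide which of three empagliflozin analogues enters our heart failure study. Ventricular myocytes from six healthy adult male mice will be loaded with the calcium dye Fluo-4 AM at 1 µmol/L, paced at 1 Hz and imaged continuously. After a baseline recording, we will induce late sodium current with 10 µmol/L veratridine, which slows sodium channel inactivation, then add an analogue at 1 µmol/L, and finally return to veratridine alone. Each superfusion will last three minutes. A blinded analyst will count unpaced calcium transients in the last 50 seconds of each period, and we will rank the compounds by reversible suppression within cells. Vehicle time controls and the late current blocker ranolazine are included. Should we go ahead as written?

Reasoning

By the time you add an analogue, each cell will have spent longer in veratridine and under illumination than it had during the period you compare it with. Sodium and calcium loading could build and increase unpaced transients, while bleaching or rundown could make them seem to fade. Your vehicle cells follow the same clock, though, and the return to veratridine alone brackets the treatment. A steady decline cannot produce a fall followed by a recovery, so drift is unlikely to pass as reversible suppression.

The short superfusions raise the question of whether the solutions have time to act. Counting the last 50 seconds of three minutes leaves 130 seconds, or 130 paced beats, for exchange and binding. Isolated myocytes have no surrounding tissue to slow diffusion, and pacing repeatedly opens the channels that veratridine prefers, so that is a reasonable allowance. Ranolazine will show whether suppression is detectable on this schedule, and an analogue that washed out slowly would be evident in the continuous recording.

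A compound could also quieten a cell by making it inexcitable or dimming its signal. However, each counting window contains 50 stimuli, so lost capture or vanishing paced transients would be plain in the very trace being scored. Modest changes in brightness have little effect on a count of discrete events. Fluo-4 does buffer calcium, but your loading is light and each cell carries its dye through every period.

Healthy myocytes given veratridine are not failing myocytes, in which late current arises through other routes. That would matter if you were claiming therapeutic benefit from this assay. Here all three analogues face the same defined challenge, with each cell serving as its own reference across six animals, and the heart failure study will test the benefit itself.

All of this assumes, however, that your cells can recover from the challenge. Nine minutes in veratridine means 540 beats with extra sodium entry, each making calcium harder to expel. Could 10 µmol/L push them into permanent contracture before the final recording? If so, there would be no reversible suppression to rank.

The mechanism raises that worry without supplying a safe concentration. For that, one must rely on what has been found experimentally in these cells: when intact and paced, they can fire extra transients at only about 20 nmol/L, and stronger exposure tends to end in irreversible overload and hypercontracture. The threshold is sparsely documented, but a five-hundredfold excess is unlikely to be absorbed by differences between laboratories.

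You should change the dose before committing six mice. Try a few cells at around 20 nmol/L, lowering it if they deteriorate and raising it gently if they stay regular. Proceed when events last through the full schedule in surviving cells and respond reversibly to ranolazine. I expect the written dose to fail, while the remaining design can stay.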